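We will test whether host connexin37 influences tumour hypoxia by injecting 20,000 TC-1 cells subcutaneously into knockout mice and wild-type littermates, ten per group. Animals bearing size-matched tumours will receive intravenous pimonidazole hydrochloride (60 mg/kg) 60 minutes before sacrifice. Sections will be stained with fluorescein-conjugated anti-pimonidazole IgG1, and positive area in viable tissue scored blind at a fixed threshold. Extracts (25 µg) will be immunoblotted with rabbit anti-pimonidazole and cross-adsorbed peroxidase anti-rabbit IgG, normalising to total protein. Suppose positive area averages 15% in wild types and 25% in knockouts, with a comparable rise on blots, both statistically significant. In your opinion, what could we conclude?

Your readout depends on enough pimonidazole reaching the tissue and having time to bind. A dose of 60 mg/kg is roughly 200 µmol/kg, giving initial tissue concentrations of the order of 100 to 200 µM. With a mouse plasma half-life of roughly half an hour, sixty minutes allows ample labelling, while diffusion across the 100 to 200 µm around a vessel takes only minutes at most. Since connexin37 is a vascular protein, delivery could differ between genotypes, but poorer delivery in knockouts would tend to reduce their signal. Better delivery or slower clearance would have to move a substantial area across your threshold, which is unlikely when binding rises so steeply at low oxygen. Some free drug remains at sacrifice, so freeze or fix both groups equally promptly.

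I also considered whether the antibodies might recognise native tumour proteins. To explain your result, that background would have to cover an extra ten percentage points of viable area specifically in knockouts, and produce a matching rise with a different antibody on denatured extracts. That is improbable for antibodies against a foreign chemical adduct. The obvious source of background, endogenous mouse IgG, is largely avoided by your directly conjugated primary and cross-adsorbed anti-rabbit secondary. Any shared background would add to both groups and shrink the fold difference. A tumour from an uninjected mouse would document that baseline.

I would conclude that loss of host connexin37 increases hypoxia in size-matched TC-1 tumours. The pimonidazole-positive fraction of viable tissue, corresponding to oxygen tensions below roughly 10 mmHg, rises from 15% to 25%, or about 1.7-fold, and the blots corroborate this. Size matching and scoring only viable tissue make tumour bulk and necrosis unlikely explanations. The experiment does not identify which host cells are responsible, or whether the cause is vessel density, perfusion or oxygen consumption.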